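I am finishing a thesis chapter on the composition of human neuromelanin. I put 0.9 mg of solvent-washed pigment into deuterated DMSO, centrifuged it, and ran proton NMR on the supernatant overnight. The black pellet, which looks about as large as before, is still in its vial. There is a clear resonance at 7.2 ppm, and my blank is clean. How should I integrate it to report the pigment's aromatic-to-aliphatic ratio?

Your barely diminished pellet is the clue. With only around a twentieth dissolving, trace compounds released from the solid can rival pigment signals. The 7.2 ppm resonance typically vanishes after two or three extractions, so do not integrate it as melanin.

Give that pellet three further 48-hour extractions in fresh DMSO-d6. Very slow stirring suffices, without sonication. Collect matching water-suppressed spectra with thousands of scans, then add a diffusion measurement. Question whatever fades or outruns dolichol at 5.1 ppm. Even the surviving peaks mainly describe lipids, because melanin itself is effectively invisible.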